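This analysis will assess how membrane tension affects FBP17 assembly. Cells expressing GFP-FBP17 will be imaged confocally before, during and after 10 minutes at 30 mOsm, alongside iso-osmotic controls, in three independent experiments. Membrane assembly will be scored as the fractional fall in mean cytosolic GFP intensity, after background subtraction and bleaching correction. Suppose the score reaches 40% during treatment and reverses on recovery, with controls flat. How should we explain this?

A reversible 40% score will be attributed mainly to dilution of GFP by cell swelling, and will not be taken as evidence of FBP17 assembly.

Mean confocal intensity reports concentration. At 30 mOsm, about a tenth of normal osmolarity, water enters within seconds to minutes. A roughly 1.7-fold rise in cytosolic volume, which is quite plausible under this shock, would lower intensity by 40% without any protein moving to the membrane. Shrinkage on recovery would restore the signal. Iso-osmotic controls stay flat because they do not swell, and neither background subtraction nor bleaching correction removes the effect.

The true change in assembly may even run the other way. FBP17 is an F-BAR protein that assembles on curved membrane invaginations, which high tension tends to flatten. Any protein released into the cytosol could be masked by the larger dilution.

We will therefore co-express free mCherry as a volume marker and follow the cytosolic GFP-to-mCherry ratio in each cell. If both signals fall equally, dilution explains the score. A falling ratio would support recruitment out of the cytosol, while a rising ratio would indicate release. We will also measure the number and intensity of FBP17 puncta at the membrane, preferably by TIRF, relative to the local diffuse signal. Conclusions about tension will rest on agreement between the ratio and the puncta.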